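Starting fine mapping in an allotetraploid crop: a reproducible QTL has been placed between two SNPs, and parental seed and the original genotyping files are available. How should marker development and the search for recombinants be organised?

Start the crosses now and develop markers while the plants grow, because generations will set your pace. The plan is to screen a large population with two reliable flanking markers, then spend dense genotyping and phenotyping only on recombinants.

- Recheck the interval. Remap from the original files, choose flanks outside the 1.5 to 2 LOD support interval, and confirm their subgenome and order in the assembly.
- Check that both parents carry it. Order the unfiltered markers by position. Neighbours failing together in one parent and the same progeny suggest a deletion or homoeologous exchange, even with a few clean SNPs among them, which may be reading the homoeologue. If you find such a block, Sanger sequence an amplicon shared by both subgenomes to see whether one copy's bases are missing. Crossovers cannot subdivide a lost segment, so place markers outside it or across a junction.
- Build the population. If any original lines survive, one still heterozygous across the QTL is the quickest route to near-isogenic material. Otherwise, cross the parents, make an F2 and backcross in parallel with marker selection. An F2 can do for a large effect, while a modest one usually needs BC2 or BC3 families.
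- Find variants. Resequence both parents at about 20x and align to the complete tetraploid reference. Check depth over the interval and its homoeologue before filtering. Keep uniquely mapped, homozygous differences with normal depth, since heterozygous calls in inbreds often reflect homoeologues. Exome capture is cheaper for very large genomes.
- Make the markers. Convert the flanks and eight to twelve internal SNPs to KASP, anchoring the common primer's 3′ end on a subgenome-specific base. Validate on parents, heterozygotes and a plate of progeny to confirm linkage.
- Screen for recombinants. A thousand F2 plants give about 20 crossovers per cM, so 1,000 to 2,000 is a sensible start. Genotype seedlings or seed chips, keep the recombinants and confirm them on fresh tissue.
- Test their progeny. Self each recombinant and compare homozygous recombinant and nonrecombinant sibs in replicated trials, which controls for background. Aim for two independent recombinants supporting each boundary.

Repeat with the new, closer flanks, keeping heterozygous seed for each round. If crossovers are much rarer than expected, check for an inversion or a pericentromeric position, where a different cross or an association panel may help more than extra plants. Once the interval is small, compare the parents for finer structural variation too, as the causal gene may be absent from the reference.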